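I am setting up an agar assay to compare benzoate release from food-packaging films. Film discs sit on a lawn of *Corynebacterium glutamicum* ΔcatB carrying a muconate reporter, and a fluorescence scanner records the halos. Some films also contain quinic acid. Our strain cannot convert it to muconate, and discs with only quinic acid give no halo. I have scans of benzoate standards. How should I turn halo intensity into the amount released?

First check whether your standards apply to the films containing quinic acid. In this background, quinate can strengthen the benzoate signal at just 0.1 mM while producing none itself. Those films could therefore appear to release more than they do. The effect is known from fluorescence in rich medium, and you will need to establish its size on your agar.

1. Choose a benzoate loading that neither saturates the reporter nor thins the lawn.
2. On replicate lawns from independent cultures, place pH-matched discs with solvent, benzoate (A), quinate (B) and both. The mixed disc, with exactly the same benzoate loading, is the essential addition.
3. Measure mean intensity at a fixed radius and calculate E = (F_AB − F_B)/(F_A − F_none). Values consistently above 1 indicate amplification. Check resuspended cells by cytometry to exclude simply thicker growth.
4. Repeat with decreasing quinate loadings.
5. If amplification appears, use a ΔqsuB lawn, which blocks the diversion of quinate carbon to protocatechuate. Confirm that E returns to about 1, then scan fresh standards.
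6. Interpolate from those standards, and verify several films by HPLC.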